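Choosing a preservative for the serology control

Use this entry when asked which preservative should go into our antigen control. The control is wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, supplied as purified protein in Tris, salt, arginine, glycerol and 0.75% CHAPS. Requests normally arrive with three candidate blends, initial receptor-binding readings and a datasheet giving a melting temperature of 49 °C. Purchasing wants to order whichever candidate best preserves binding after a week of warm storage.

1. Plan on about 25 °C. The datasheet matches the detergent-free value, but in our CHAPS buffer the midpoint is roughly 12 °C lower. At 37 °C you would rank preservatives on half-unfolded antigen and might buy the wrong one.

2. Melt every blend alongside a CHAPS-free counterpart, reading tryptophan fluorescence from 20 to 95 °C. This check matters because CHAPS is not proven to cause the drop, and other labs find that detergents push different proteins up or down.

3. Record where barycentric mean wavelength first leaves baseline and where that transition is steepest. These give the onset and midpoint.

4. Hold all blends 10–12 °C below the lowest midpoint and below every onset, so that each is aged folded.

5. Measure binding against −70 °C references on days 0, 1, 3 and 7. If it falls early, repeat at a lower temperature before rejecting a candidate.

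6. Recommend the blend retaining most binding, and attach its melting curve. Cooling can allow refolding and aggregates can appear late, so binding and appearance cannot validate the hold alone.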